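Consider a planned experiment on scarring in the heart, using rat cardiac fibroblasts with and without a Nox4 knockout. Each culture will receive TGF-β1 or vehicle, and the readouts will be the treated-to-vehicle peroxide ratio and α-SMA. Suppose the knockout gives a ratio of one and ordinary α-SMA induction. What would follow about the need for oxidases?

Assume peroxide output is a baseline B plus an induced increment D. The ratio is 1 + D/B, which equals one whenever D is zero, however large B is. Another oxidase could therefore still be supplying peroxide.

NOX1 sustains activation this way in human liver stellate cultures without rising in expression, although results vary by lab. Heart cells need their own check.

Recover B by comparing H₂O₂ / (mg protein × hours) across genotypes. Then transiently silence each detectable remaining oxidase against scrambled controls, confirming protein loss. Withhold "oxidase-independent" unless induction survives at low peroxide.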